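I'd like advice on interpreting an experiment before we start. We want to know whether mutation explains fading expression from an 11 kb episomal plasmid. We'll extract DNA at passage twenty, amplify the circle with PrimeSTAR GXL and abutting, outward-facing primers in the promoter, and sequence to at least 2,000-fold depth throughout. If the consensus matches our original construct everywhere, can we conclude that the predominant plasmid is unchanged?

Most people would ask about thin coverage, but 2,000-fold is ample for a consensus.

My concern is that part of what you will read is supplied by your own reagents. Synthetic primers end up in every amplified molecule, and so agreement at their positions is guaranteed, however deeply you sequence. For you, that means about 50 bases of promoter. A substitution there could weaken expression, still permit priming and disappear from the data. You might then blame silencing for a mutation.

To cover those bases, use an inward-facing pair whose 5′ ends are about 130 bp apart. The short amplicon does not swamp the reaction. On 8-11 kb circles, GXL also produces the full circle plus that span, with only a small loss of efficiency and by an unknown mechanism. Gel-purify the long band, trim the terminal oligos from the reads, and judge each primer site by reads that continue beyond its 5′ end. These come from the internal copy, which should retain a mutation, although that hasn't been tested directly. Confirm any mixed call there independently, because the short product could carry oligo sequence inward.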